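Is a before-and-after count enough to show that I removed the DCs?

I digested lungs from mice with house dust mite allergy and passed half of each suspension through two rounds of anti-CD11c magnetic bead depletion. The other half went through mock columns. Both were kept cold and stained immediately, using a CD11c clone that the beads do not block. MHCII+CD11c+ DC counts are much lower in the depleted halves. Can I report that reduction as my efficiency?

Yes, the total count answers your question. It becomes unreliable when living mice undergo days of CD11c-directed depletion during lung inflammation, because CD64+ inflammatory DCs can accumulate while conventional DCs are lost. You removed cells from a cold suspension and stained straight away, so no new population could arrive or expand to replace them. Use the same live-cell and macrophage exclusion gates for both halves, normalise to equal input, and calculate 1 − (depleted count / mock count) for each lung. Report the mean and spread across mice.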